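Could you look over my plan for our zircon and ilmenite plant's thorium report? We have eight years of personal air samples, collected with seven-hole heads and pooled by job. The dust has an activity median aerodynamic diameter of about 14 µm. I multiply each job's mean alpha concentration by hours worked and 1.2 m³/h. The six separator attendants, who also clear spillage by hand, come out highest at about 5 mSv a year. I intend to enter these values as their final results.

Treat the attendants' figures as provisional, because their intakes could be several times higher.

1. Arrange repeated 24-hour urine ICP-MS for all six and for unexposed controls, after confirming that the predicted signal is detectable above dietary background. Add lung counting if burdens could reach 10–30 Bq.
2. Predict each measurement for 1 Bq/day over that person's service, using current ICRP models with Type S absorption, nose breathing and 14 µm dust. Divide the background-corrected result by the prediction to obtain Bq/day.
3. Switch to a sampler validated for your dust. Seven-hole heads can read twofold low or worse at this size.
4. Weigh the filters and correct for alpha self-absorption. The percentage lost is 30.3L − 4.90L² + 0.283L³, with L in mg/cm².
5. Sample each attendant repeatedly, use arithmetic means, and allow 1.7 m³/h for heavy clearing work. Divide chain alpha activity by six for thorium-232, assuming equilibrium.
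6. Compare both estimates over the same years, varying dissolution rate, particle size and mouth breathing. If they still disagree, investigate sampling, grouping and respirator use, and reassess that person's intake.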